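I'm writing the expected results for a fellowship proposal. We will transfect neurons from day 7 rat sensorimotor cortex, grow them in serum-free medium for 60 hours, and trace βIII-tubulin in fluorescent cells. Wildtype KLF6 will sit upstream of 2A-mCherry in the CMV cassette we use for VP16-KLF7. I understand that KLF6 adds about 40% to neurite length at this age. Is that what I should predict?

Your number describes the protein expressed by itself, while your experiment uses it in tandem with a reporter. An effect size doesn't automatically survive that change. Nor does success with a similar protein settle the matter, because near relatives can respond quite differently to one design.

These two do differ. VP16-KLF7 works ahead of 2A-mCherry, but KLF6 can lose roughly two thirds of its effect. Treat that as approximate, since the evidence is thin. With your construct I would anticipate a gain nearer 10 to 15%, which could easily be lost in variation between cultures and read as a failure to reproduce the effect. The loss might come from the twenty or so residues that 2A leaves behind, from incomplete separation or from lower expression, but no one knows.

To predict 40%, rewrite the methods around untagged KLF6, ending at its own stop codon, with EBFP in the same CMV backbone as the control. Identify transfected cells with a separate EGFP plasmid, using one part reporter to four parts test plasmid and equal total DNA throughout. Expect over 90% co-expression, so cells with reporter alone should dilute the effect by less than a tenth. Confirm that overlap by staining for KLF6.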